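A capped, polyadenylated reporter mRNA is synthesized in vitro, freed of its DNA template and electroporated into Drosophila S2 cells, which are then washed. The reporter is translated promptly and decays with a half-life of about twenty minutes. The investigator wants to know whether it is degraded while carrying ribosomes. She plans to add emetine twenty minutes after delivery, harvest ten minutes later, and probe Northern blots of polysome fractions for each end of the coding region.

Her plan can go ahead as written. Ribosome-bound decay fragments are easily missed when transcription keeps supplying full-length mRNA that dominates the blot. In that case, stopping transcription for about one half-life before adding emetine raises their share of the signal. This reporter, however, arrived as a single dose of RNA, and the cells have no template from which to replace it. Actinomycin D would have no supply to cut off. She should freeze the ribosomes on schedule and look in polysome fractions for shortened species detected only by the 3′ probe.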